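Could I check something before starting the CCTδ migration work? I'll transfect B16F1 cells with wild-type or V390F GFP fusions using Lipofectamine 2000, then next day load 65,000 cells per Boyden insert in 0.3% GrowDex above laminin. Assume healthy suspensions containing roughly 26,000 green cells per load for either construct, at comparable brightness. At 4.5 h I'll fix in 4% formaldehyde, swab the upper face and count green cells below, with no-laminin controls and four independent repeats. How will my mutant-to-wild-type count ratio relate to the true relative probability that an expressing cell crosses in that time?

A transfected cell spends the night making its fusion protein, then is detached, rounds up and enters the insert. It must reach the membrane through dilute nanocellulose, attach and squeeze through a pore towards laminin. Recovery and settling use some of the 4.5 hours, but both constructs face the same handling, and the suspensions are healthy. Any construct-dependent delay in attachment is part of the crossing probability being measured.

Unequal transfection could mislead, because twice as many green cells loaded would give twice as many below without any change in motility. Here, however, each load contains about 26,000 green cells, or 40% of the total. Any small residual mismatch would shift the ratio only by the same small proportion.

The cell must also remain countable after crossing. It keeps expressing the fusion during this short interval, has little time to divide, and retains GFP fluorescence through formaldehyde fixation. With comparable brightness, neither construct should be preferentially missed.

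Each count is therefore about 26,000 multiplied by the crossing probability and a shared detection fraction. The mutant-to-wild-type count ratio should directly estimate the true relative probability, with no transfection correction needed. A ratio of 0.5 would mean that a mutant-expressing cell is about half as likely to cross within 4.5 hours.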